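A bromine atom can go missing, or be replaced by chlorine, when hydrochloric acid strips a protecting group from a very electron-rich ring. Acid probably reverses the bromination, and chloride then supplies a chlorinating mixture. With hydrogen bromide, any exchange restores the wanted compound. My note from this reading: a reagent hired for one job may do several, creating relatives of the target.

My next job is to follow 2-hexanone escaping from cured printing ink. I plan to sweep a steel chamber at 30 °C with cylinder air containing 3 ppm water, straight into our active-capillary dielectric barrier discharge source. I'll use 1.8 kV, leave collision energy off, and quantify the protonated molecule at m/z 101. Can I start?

I too am trusting something reactive to make just one change, and any surplus reactivity will spend my target on other products. The discharge is my acid and the ketone my vulnerable ring. I would lose 101, gain 45 and 55, and blame other ink components.

The particular chemistry has to be learned. Air this dry still mainly transfers protons, instead of forming NO⁺ adducts, but the donor is m/z 29, probably N₂H⁺. It breaks small ketones almost completely, so full scans resemble collision-induced spectra.

I'll change the reagent too, although water prevents damage where bromide repairs it. Before starting, I'll bubble three quarters of the flow through pure water, wait at least eight minutes, and confirm that a standard gives mainly 101 and its hydrate.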